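A pharmacologist would naturally assume that blocking a cell's other transporters lowers the background in an uptake assay. Yet when uridine is measured by mass spectrometry, a broad blocker can raise the signal in control cells. Possibly it shuts in uridine that would have left, including the cells' own.

A microbiologist can be fooled the other way. Bacteria are counted inside macrophages while an antibiotic kills everything outside. A strain that often escapes alive dies in the medium, and appears to have been efficiently destroyed by its host. In both assays, a count of what is inside gets read without asking what got out.

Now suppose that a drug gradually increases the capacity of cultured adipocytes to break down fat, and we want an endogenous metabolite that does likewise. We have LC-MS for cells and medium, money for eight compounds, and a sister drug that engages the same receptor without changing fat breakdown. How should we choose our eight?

Our cell extract is another inside count. Like the uridine, a metabolite might pile up because its exit has slowed. Like the bacteria, one might dwindle because it leaves. Buying the biggest increases could therefore discard the very signal we want. No antibiotic destroys our escapees, but dilution can hide them from peak-picking software.

So remember that a metabolite which declines in cells may still work when added, possibly because it is exported. Profile vehicle, drug and sister drug before the phenotype appears. Put first whatever the active drug alone changes, up or down, however modestly. Look up each candidate in the raw medium data with the intensity threshold off, promote those that rise, and test your best eight across doses.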